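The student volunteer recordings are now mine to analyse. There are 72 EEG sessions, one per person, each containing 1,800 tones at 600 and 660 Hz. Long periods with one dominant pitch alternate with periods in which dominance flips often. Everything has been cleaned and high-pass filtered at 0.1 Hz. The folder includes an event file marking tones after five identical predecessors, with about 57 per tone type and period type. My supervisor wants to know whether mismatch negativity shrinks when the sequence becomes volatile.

Fifty-seven trials sounds respectable, but that instinct comes from measuring the mismatch itself. I need the change in mismatch, a smaller quantity that collects noise from four averages. With equal counts n and single-trial noise σ, its standard error is 2σ/√n, and leftover drift inflates σ. I could get a beautiful difference wave and still overlook a real volatility effect.

I will therefore rebuild the event file around a two-tone minimum. Any switch following at least two identical tones becomes a deviant, and the third tone in a run becomes a standard, whatever the period. That should roughly double n and reduce measurement error by about 30%. Harsher filtering might also help, but it could distort the waveform.

Before looking at the averages, I will record this as my main test, covering central electrodes around and shortly before 200 ms. I will also match preceding run lengths across periods to check whether simple repetition explains any effect. The case for two rests on narrow evidence, so I will rerun with five and compare effect sizes and confidence intervals.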